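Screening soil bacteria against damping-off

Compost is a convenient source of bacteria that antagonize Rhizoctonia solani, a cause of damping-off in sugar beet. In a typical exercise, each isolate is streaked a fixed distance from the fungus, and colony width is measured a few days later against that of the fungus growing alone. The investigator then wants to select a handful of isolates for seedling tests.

Width records growth, and a selection based on it can miss bacteria that kill established hyphae. Test survival by moving matching plugs of mycelium from all plates to fresh agar, avoiding the streaks. When untreated plugs have grown well, express new growth as a percentage of theirs. No growth, without bacterial carryover, suggests death.

Killing can depend on the fungal strain, so use at least two. Include a non-antagonistic bacterium, since harmless neighbors also slow growth. Prefer isolates that largely prevent one strain's recovery and restrict the others more than this control does.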